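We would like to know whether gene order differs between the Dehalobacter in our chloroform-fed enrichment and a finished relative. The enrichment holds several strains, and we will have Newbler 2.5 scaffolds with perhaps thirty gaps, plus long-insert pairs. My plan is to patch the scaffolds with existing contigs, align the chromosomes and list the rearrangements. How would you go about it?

In these assemblies, a repeat contig's body often belongs at several sites while its tip belongs at one. Pasting it in whole imports distant sequence that can mimic a rearrangement, and requiring perfect ends leaves closable gaps open. Take local flank overlaps above 95% identity instead. Cut a conflicting tip, keeping the unique flank, when it matches beside another copy and reads anchored here don't back it. Failing that, carry both paths until long-insert pairs decide. Write shared bases only once. Then align the chromosomes, using the fills that agree with junction pairs and gap estimates.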